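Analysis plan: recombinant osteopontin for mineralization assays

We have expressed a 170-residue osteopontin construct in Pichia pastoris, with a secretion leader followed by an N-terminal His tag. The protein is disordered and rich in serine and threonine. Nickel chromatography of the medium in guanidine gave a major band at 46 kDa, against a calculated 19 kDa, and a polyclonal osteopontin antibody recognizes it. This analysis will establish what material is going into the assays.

The deciding step will be Edman sequencing of every major band, including the highest, allowing for mixed starts. Multiplying the number of residues from each start to the construct's end by 110 Da will give an approximate upper bound on polypeptide mass.

The existing data cannot establish length. Yeast proteases cut exposed chains, and O-mannosylation can slow a fragment enough to put it well above the intact protein's calculated mass. Tagless pieces can also copurify in guanidine, probably through native histidines, although that mechanism is inferred.

To interpret the starts, we will do the following.

1. We will map lysines, arginines, likely glycosylated stretches and histidine clusters, looking for cuts that separate the tag from the last two.
2. We will compare anti-His and anti-osteopontin blots, and search stained gels for small fragments.
3. We will test for glycans by periodic acid–Schiff staining and broad-specificity α-mannosidase digestion, with an enzyme-only lane.

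A full-length assignment will require evidence for both termini. Otherwise, we will report an osteopontin-reactive species of apparent mass 46 kDa that may be truncated.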